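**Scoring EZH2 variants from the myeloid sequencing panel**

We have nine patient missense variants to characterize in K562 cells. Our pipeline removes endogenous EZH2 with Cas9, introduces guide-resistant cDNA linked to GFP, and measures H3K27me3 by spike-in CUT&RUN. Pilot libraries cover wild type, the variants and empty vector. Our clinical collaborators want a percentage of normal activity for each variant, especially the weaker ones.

These signals come from both EZH2 and its paralog EZH1. EZH1 protein can rise after knockout and fall on rescue with either active or inactive EZH2. Empty-vector cells may therefore carry background that rescued cells lack, and subtracting it understates weak variants.

1. Repeat the panel with a catalytically dead rescue, Y731F (check isoform numbering), because the zero must share the variants' background. Include control-guide cells, which wild-type rescue should resemble.
2. Sort for matched, near-endogenous expression so that dose does not distort scores.
3. Blot EZH2 and EZH1 in every arm, and confirm each construct's PRC2 assembly by co-immunoprecipitation. Flag unstable or non-assembling variants and compare them with empty vector, since persistent EZH1 can mimic partial activity.
4. Sum normalized signal, S, over fixed regions. Within each replicate, calculate **activity (%) = 100 × (S_variant − S_dead)/(S_WT − S_dead)**.
5. Report empty vector on this scale, because evidence for the gap is thin and its link to EZH1 is correlational. If the baselines coincide, either serves.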